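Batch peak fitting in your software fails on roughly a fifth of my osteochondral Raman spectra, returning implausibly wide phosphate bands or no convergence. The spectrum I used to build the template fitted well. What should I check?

First check whether the failing spectra contain a phosphate band at all. Uncalcified cartilage and marrow spaces have essentially no mineral peak near 960 cm⁻¹, so a template built on bone will stretch that component to fit the background, or fail to converge. Plot the failures on your sample image and inspect about ten raw spectra. If they lie above the tidemark or in pores, this is very likely the cause.

In that case, sort the spectra before fitting. Apply the mineral template only where the 960 band is clearly present, say five to ten times the noise, and use a matrix-only template elsewhere. Collagen has bands near 920 and 940 cm⁻¹, so check your threshold against known cartilage. Record phosphate as not detected at those points and leave its width blank, since zeros would bias your averages.

If the failures have a clear phosphate peak, check the baseline next. Fluorescence varies between tissues, and a broad component can absorb whatever is left over. Fit a local window, roughly 900 to 990 cm⁻¹, with its own linear baseline and the collagen bands included. Then constrain the phosphate centre to about 950 to 965 cm⁻¹, its full width at half maximum to about 10 to 30 cm⁻¹, and all heights to be non-negative. Where the settings allow, estimate starting heights from each spectrum and avoid starting from the previous result, which lets one bad fit spread. Isolated failures are more likely to be cosmic rays, saturation or low signal, so despike first and exclude unusable spectra.

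Test the revised method on about twenty spectra spanning cartilage, calcified cartilage and bone before rerunning the batch, and flag any fit that ends on a limit. For weak bands near the tidemark that still won't fit, integrating a fixed window gives a more stable measure of mineral signal, though no width.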